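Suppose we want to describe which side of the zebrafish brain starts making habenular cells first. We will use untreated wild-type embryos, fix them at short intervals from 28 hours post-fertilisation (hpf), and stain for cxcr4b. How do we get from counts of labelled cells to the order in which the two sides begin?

Early staining has two components: paired patches beside the midline and the first few habenular cells. The patches survive smoothened loss, so they mislead when taken as evidence that a mutant's habenulae are intact. That question requires 36 hpf embryos.

Here every embryo is an untreated wild type, and we are timing an onset. The leading side is whichever gains cells first, so sampling must cover their appearance, which begins on the left around 28 hpf. Start then as planned, and count each side's habenular cells separately from the paired patches.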